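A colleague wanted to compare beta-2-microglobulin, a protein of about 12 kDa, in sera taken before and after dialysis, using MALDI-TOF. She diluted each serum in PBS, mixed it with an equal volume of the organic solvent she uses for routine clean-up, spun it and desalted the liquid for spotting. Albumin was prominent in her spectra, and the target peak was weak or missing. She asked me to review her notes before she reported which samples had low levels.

Reporting those samples as low could mistake a preparation loss for a difference between patients. Her solvent was acetonitrile, and its selectivity depends on the diluent. The salt in PBS makes small proteins precipitate at lower solvent percentages, while her 50% mixture leaves considerable albumin dissolved. Adding more solvent to the PBS mixture would risk losing more target. All this happens in the tube, whichever spectrometer follows.

I recommended replacing the PBS with pure water and raising the acetonitrile to 60%. She should mix 20 µL of serum with 20 µL of water, add 60 µL of acetonitrile, and bath-sonicate for 10 minutes at 20 °C. After 10 minutes at 12,000 × g, she should collect and vacuum-dry the supernatant. Urea is unnecessary because acetonitrile already partly unfolds proteins.

The evidence for the salt effect is only qualitative, so she should first try 45–70% in five-point steps. Stained gels and target immunoblots of both supernatant and pellet will show the lowest percentage that clears albumin and retains her protein.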